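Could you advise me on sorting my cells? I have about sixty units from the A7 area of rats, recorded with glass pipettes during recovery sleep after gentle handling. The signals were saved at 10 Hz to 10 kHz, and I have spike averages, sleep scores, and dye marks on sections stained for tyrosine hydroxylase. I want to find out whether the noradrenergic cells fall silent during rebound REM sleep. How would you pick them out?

Divide each spike's onset-to-trough time by its onset-to-zero-crossing time, and take cells above about 1.7 as your candidates. You are looking for a trough that arrives later than the first phase would predict. Simply choosing wide spikes also catches ordinary cells that are slow all the way through, and insisting on the classic locus coeruleus notch could cost you most of your A7 candidates.

1. Refilter everything to 0.3–3 kHz. Filtering changes spike shape, so these numbers do not transfer directly to your wideband traces.
2. Point each main peak upward and mark onset the same way throughout. Call the time from onset to the baseline crossing after that peak D2, and the time from onset to the ensuing trough D3. Check your cursor placement by confirming that ordinary spikes yield D3/D2 close to 1.5.
3. Draw a scatterplot with D2 horizontal and D3 vertical. Ordinary units should hug a line, and candidates should stand above it, often at ratios of two or more.
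4. Mask the sleep-wake firing and inspect a histogram of D3/D2. Treat 1.7 as a starting point, since it has not been verified against each cell's transmitter. Draw your line where your values separate, and do not impose one if they never do.
5. Compare each candidate's dye mark with the staining. Those among tyrosine hydroxylase-positive neurons are putative noradrenergic, and all remaining units belong in your comparison group. Skipping this would inflate your count.
6. Measure the ratio again in each state and at different discharge rates, as it can creep up when a cell speeds up. Then see whether your conclusion survives moving the doubtful cells across.

Steady waking activity around 1 Hz, with an interspike-interval coefficient of variation no greater than 0.5, adds support. Keep REM silence out of the selection entirely, because that is what you are testing. To establish an individual cell's identity, label it juxtacellularly in your next recordings.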